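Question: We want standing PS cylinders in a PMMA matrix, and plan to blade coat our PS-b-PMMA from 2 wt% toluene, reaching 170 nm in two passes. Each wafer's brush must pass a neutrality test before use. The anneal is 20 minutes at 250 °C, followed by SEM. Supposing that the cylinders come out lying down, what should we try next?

Best answer: Most people would blame a preferential substrate, but your neutrality test takes care of that.

I would look at the fact that the film is assembled in instalments. A join inside a material can influence structure before it disappears, provided that local ordering is quicker than mixing. The structure then hinders further movement, so it can outlast the join.

Your second pass can leave the first largely intact, even though both use toluene. The two layers probably begin forming domains separately. Which orientation results has to be learned for each polymer, but at about your thickness, PS cylinders stand up in one coat and lie down in two. You could therefore abandon a perfectly suitable polymer, or waste days extending the anneal.

Try making the full 170 nm in a single pass, adjusting concentration and blade speed while leaving the brush and heating alone. Beside it, make the two-pass film, measuring thickness after each pass, and a lone 85 nm coat to show how one layer orders. Quench pieces below the glass transition at about 5, 60, 300 and 1200 seconds, and compare cross-sections. If layering is responsible, the single thick coat should finish vertical while the stack stays horizontal.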